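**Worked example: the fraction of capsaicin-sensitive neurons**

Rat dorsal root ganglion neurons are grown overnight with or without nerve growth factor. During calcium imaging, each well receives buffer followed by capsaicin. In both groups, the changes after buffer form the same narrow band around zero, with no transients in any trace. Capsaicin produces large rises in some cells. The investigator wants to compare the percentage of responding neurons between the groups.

A buffer-derived threshold misleads when pretreatment makes cells respond to the addition itself. Real signals then enter the control, raise the threshold, and conceal agonist responders. Here, buffer produces no transients and the same narrow spread in both groups, so it measures noise as intended.

The standard calculation therefore applies. For each addition, subtract the preceding baseline from the smoothed peak. Set each well's threshold at its buffer mean plus three standard deviations, count the cells whose capsaicin response exceeds it, and compare the percentages across independent cultures.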